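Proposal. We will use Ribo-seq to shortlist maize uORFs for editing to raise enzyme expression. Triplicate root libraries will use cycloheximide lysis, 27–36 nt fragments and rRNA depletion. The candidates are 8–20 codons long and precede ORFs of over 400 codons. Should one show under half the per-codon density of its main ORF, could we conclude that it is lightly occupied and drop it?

Review. This decision treats scarcity in a selected fraction as scarcity overall. That inference weakens wherever the rejected fraction is unevenly distributed.

Your gel rejects the roughly 21–25 nt footprints of vacant-A-site ribosomes, which persist in cycloheximide. They can be overrepresented near start codons, and one lab also finds this at stops and in leaders. Tiny uORFs could thus lose proportionally more reads than main ORFs, and a useful target could slip below your threshold.

A low value would establish only that long footprints are scarce. True relative occupancy is probably higher, although the gap may be small and labs do not all see the same pattern. Please test this in your roots by widening the slice to about 20–38 nt. Once the short reads prove periodic, calculate densities for each class and for their sum, and apply your threshold to the combined ratio.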